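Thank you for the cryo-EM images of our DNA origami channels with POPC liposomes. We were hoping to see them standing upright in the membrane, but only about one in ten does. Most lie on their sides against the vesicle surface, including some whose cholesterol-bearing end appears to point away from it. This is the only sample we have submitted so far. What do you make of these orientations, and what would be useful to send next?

My best guess is that magnesium, if your buffer contains it, is holding the DNA sideways against the POPC headgroups. Channels with their cholesterols pointing away suggest binding independent of the anchors. Insertion is also energetically difficult, so a small upright fraction is unsurprising, and upright does not necessarily mean inserted.

Please send channels with and without cholesterol, each in your current buffer and exchanged into magnesium-free buffer with 500 mM NaCl. Not all origami survives this, especially densely packed designs, so check stability first by negative stain and a cold, magnesium-free gel. If they deteriorate, try more NaCl, then about 1 to 2 mM MgCl2. Match osmolarity across the vesicles, and include the buffer recipes.

If sideways binding disappears in the new buffer, keep it. If it persists only with cholesterol, move the anchors onto the membrane-facing surface or add more there. Vesicles crowded by thin ice can also mimic binding, so tomography would help with ambiguous contacts.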